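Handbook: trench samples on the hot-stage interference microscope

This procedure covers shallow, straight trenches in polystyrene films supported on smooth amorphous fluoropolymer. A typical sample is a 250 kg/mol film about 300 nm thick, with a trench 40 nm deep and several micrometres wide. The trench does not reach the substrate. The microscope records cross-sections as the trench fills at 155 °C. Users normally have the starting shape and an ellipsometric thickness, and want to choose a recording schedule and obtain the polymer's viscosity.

A filling trench is driven by the same gentle capillary flow as a levelling step. On this coating, sliding at the substrate can carry most of that flow.

1. Estimate the slip length b first. Above roughly 100 kg/mol, expect 300–350 nm. For any chain length, use 1/b = 1/b_ideal + 1/b*, with b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n. Here N is molar mass divided by 104 g/mol, the monomer size a is 0.3 nm, Ne is 517 monomers between entanglements, and n is 0.45 adsorbed chains per chain cross-section. Keep this set together, because n was fitted with that Ne. The product aNe sets the plateau's scale, and tens of nanometres suits only short chains. Avoid dewetting values, which can be a hundredfold too high.

2. Divide the no-slip recording times by F ≈ 1 + 3b/h₀, using the mean local thickness for h₀. Our typical sample has F of about 4.5, so an uncorrected schedule misses much of the filling, and a no-slip fit returns under a quarter of the true viscosity.

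3. Heat a matching trench on bare silicon alongside it. Fit this with b = 0 to get v, and report viscosity as surface tension divided by v. This is necessary because slip and low viscosity produce nearly the same shapes.

4. Fix v and the thicknesses, then fit b alone to the coated sample. Solve ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³] numerically from the measured starting shape.

5. Repeat at another thickness, which should return the same b. Check that one b fits all times and that the late-stage width grows as t^(1/4). The equation formally requires b much smaller than h, so b may be underestimated by up to about 30%. Persistent scaling failure is a reason to consider a strong-slip model.

6. Recalibrate for other coatings, because these constants cover only this pairing. Expect the plateau to fail if the pressure gradient times the fourth power of the radius of gyration approaches kT.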